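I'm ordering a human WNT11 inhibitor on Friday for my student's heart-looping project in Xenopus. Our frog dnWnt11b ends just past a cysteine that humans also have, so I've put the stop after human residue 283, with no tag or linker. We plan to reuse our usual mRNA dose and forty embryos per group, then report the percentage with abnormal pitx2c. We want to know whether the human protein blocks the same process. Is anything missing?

Your stop at 283 is borrowed from the frog protein. Human WNT11 ending there accumulates poorly and inhibits weakly, even with a clean end and that cysteine. Stopping after 271 works better, although the same trim makes frog Wnt11b worse.

Order both on Friday, plus a neighbor or two if you can, and keep their ends native. Only a couple of positions have been characterized, so 271 may not be the optimum.

Give siblings equal dorsal mRNA doses, alongside full-length WNT11 and your dnWnt11b. Probe the human proteins for a common epitope and compare loading-corrected bands with full length.

Replace "abnormal" with separate counts of left, right, bilateral and absent pitx2c. Overactive Wnt11 mostly produces bilateral staining, so you want a plentiful protein that raises the absent class. Follow up by injecting that construct as plasmid and checking for reduced organizer nodal1, ideally with wild-type rescue.

Finally, recalculate group sizes after a pilot. Forty embryos may suit the frog reagent yet miss the effect of 283.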